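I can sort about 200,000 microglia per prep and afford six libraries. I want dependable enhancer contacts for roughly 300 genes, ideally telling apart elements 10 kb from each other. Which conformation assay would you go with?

I would use low-input Capture-C with DpnII and a custom panel for your 300 promoters. DpnII fragments average a few hundred base pairs, fine enough for elements 10 kb apart, and skipping the biotin ligation-junction enrichment preserves more of your roughly 1 µg of DNA.

Make the six libraries from independent preps, giving three per condition if you have two. Fix in 2% formaldehyde for 10 minutes, minimise transfers and index all the recovered DNA. Pool the libraries and perform two rounds of capture, using biotinylated 70 to 120 base oligos against both ends of each promoter fragment. Start with about 50 million read pairs per library at 2 x 150, process with CapCruncher and compare profiles in 2 to 5 kb windows.

Unique molecules will be your limit, so check the first library before committing the rest, aiming for a few thousand unique cis contacts per promoter. If it falls short, combine two or three sorts per library. Contacts within about 10 to 20 kb of the promoter will remain hard to separate from background, and microglial ATAC-seq or H3K27ac data will help you identify the enhancers.

Low-input promoter Capture Hi-C with a four-cutter is better if your facility already runs it or you want all promoters. Micro Capture-C is sharper, but usually needs considerably more cells.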